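Someone comparing engineered replication origins would naturally assume that one shared PCR site makes a fair test. However, the site reports a single position on a peak of new DNA. Deleting intervening sequence moves it closer to the origin's key motifs, and can raise the signal without a matching rise in strength.

Fly geneticists can be similarly misled by unsexed larvae. Slow-growing Minute cells occupy more of a mosaic wing disc in females than in males, through an unknown mechanism, so a treatment group with extra females can look rescued. The shared problem is that the groups differ in what was sampled.

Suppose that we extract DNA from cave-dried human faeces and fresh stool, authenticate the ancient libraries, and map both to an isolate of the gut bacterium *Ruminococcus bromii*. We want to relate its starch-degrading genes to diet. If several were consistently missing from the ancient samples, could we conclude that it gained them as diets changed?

The reference, like the shared PCR site, may not sample the same thing each time. Related species could be pooled as the two sexes are, and an ancient excess of one lacking those genes would make them seem newer than they are.

This is only a suspicion for *Ruminococcus*. It is established in ancient calculus, where *Candidatus* Tannerella abscondita often maps to *T. forsythia* and, lacking prtH and forsylisin, imitates a lineage that had yet to gain virulence. Larvae can be sorted by eye, but these species must be sorted by genome before any conclusion is drawn.

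1. Assemble and bin each sample separately, requiring at least 50% completeness and under 10% contamination.
2. Add ancient and modern genomes from across the genus.
3. Cluster at 95% average nucleotide identity, and confirm that clusters form clades.
4. Choose a reference for each cluster, and verify gene absences by mapping.
5. Compare periods within species. A trend caused by pooling should disappear.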